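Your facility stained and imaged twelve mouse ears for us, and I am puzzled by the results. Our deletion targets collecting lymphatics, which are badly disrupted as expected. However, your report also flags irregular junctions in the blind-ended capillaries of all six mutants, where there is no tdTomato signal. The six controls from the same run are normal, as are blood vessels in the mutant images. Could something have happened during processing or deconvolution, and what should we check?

The capillary changes are most likely real and secondary to the collector defect. A processing or deconvolution problem would be very unlikely to affect all six mutants while sparing both the controls from the same run and the blood vessels in the same images.

Capillaries drain into the collectors, and severe collector damage can disorganise their button junctions without those cells losing the gene, within two weeks in young ears. Impaired flow is a plausible cause, though unproven. Keep capillaries from tamoxifen-treated control littermates as your baseline, since untargeted ones in mutants cannot be assumed normal.

The next possibility is deletion in capillaries that tdTomato has missed, since the reporter and your floxed allele recombine independently. That is less likely, because the common tdTomato reporters recombine very readily. A distant third is that swollen mutant ears stain or image less well at depth.

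Start with the raw stacks, which we can go through with you. If the irregular junctions are visible before deconvolution, the software did not create them. Score them blind for button length, spacing and orientation, compare capillaries with blood vessels at similar depths, and check the raw tdTomato channel for faint signal, using the collectors as your positive control. In the same images, measure capillary width and see whether the worst junctions lie in dilated vessels draining towards the worst collectors.

Then stain spare tissue for your target protein, or use RNA in situ hybridisation against the deleted region if there is no good antibody. Retention in capillaries with loss in collectors supports a secondary effect, whereas loss in both means your driver is broader than the reporter suggests. Tell the two apart by blind ends, valves and position, since mutant collectors can gain LYVE1.

In the next cohort, inject about a microlitre of fluorescent dextran into the ear tip to look for slow drainage and backflow, and add an earlier harvest to see whether the collectors fail first. For now, I would keep all twelve ears in the analysis and describe the finding as junction changes in reporter-negative capillaries, probably secondary to collector disruption.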